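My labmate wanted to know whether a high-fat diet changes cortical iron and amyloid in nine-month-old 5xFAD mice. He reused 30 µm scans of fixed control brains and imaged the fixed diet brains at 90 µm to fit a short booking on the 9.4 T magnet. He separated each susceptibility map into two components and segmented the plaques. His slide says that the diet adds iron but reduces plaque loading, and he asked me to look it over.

That slide would credit the diet with changes that voxel size can produce unaided. Coarser DECOMPOSE-QSM reconstructions of such cortex gain paramagnetic susceptibility (PCS) while losing diamagnetic magnitude (|DCS|), rather than losing both to cancellation. At 90 µm, he should also expect to miss over half the plaque loading and nearly all the individual plaques seen at 30 µm, however clean the images look.

He needs 90 µm controls. He can make them by denoising their complex data, cropping k-space at the same field of view, and rerunning everything: unwrapping, background removal, per-echo inversion and decomposition. Kernel dimensions must stay constant in micrometers. Adding 45 and 60 µm versions will reveal the size of his bias, which is too thinly documented to borrow from elsewhere.

He should then compare PCS, |DCS| and |DCS|/(|DCS|+PCS) in matching cortex, omitting vessels and artifacts. Plaques should be detected on DCS, with loading calculated as plaque volume divided by region volume. Any remaining diet effect needs amyloid and ferritin staining behind it.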